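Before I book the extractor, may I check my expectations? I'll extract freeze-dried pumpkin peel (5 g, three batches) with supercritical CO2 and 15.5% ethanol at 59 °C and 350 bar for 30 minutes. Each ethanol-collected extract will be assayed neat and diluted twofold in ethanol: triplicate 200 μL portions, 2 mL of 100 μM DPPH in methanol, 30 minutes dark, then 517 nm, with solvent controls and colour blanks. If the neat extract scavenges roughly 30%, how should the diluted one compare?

Let's follow the antioxidants from peel to cuvette. The CO2 and ethanol will recover carotenoids, tocopherols and some phenolics, leaving much of the very polar material behind. Some may also degrade or stay in the lines. But we split the extract after those losses, so they affect both samples equally, and the diluted portion still holds half as much.

Next we put 200 μL into methanol. Could waxes or carotenoids come out of solution, or their colour distort the reading? Both mixtures have the same final solvent composition, and the extract is diluted elevenfold. The colour blanks remove pigment absorbance and most of any faint haze. Pigment bleached during the reaction could make that correction imperfect, but these carotenoids absorb mainly below 500 nm. Against a DPPH absorbance of roughly 1, we would need an uncorrected error of about 0.05 to shift the result five points, which is unlikely with clear mixtures and modest blanks.

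Finally, could we run short of radical? We supply 200 nmol of DPPH, and the neat extract consumes about 60 nmol. With 70% remaining, we are well away from the ceiling. Slowly reacting compounds see slightly more DPPH in the diluted tube, so they may react a little further by 30 minutes, but that gives only mild curvature.

We should therefore expect the diluted extract to scavenge about half as much, roughly 15%, perhaps 16–18%. If the control reads 1.00, the corrected absorbances should be about 0.70 neat and 0.85 diluted. You can book the extractor on that expectation.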